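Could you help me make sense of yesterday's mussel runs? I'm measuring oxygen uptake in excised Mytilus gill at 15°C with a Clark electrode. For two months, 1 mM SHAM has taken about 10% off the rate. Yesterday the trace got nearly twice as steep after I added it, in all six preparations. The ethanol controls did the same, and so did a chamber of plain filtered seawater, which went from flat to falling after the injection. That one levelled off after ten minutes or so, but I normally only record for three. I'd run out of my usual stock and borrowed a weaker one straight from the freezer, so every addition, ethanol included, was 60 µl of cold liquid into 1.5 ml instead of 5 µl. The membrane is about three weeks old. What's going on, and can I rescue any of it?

This is almost certainly an injection artefact, since it happened without SHAM and without tissue. You added 4% ethanol instead of about 0.3%, and added it cold. Clark electrodes are sensitive to temperature, and that much solvent also releases heat on mixing and can shift the electrode's response. Your three-minute recordings fell within the settling period.

For the next run:

1. Make fresh 300 mM SHAM and return to 5 µl additions, equilibrated to 15°C and fully dissolved.
2. Inject plain seawater with 5 µl of ethanol at 15°C, then try 60 µl at 15°C and 60 µl cold in fresh fills. Drift only with the cold addition implicates temperature, while drift with both large ones implicates the solvent.
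3. If even 5 µl causes prolonged drift, check for bubbles, replace the membrane and electrolyte, and recalibrate.
4. With tissue, wait for a steady slope before measuring your three minutes.

Yesterday's rates from before the injection are still good. I wouldn't use the later ones, because subtracting such a large, changing artefact would swamp a 10% effect, and 4% ethanol may itself affect the gill. Repeat the six preparations with matched ethanol controls.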